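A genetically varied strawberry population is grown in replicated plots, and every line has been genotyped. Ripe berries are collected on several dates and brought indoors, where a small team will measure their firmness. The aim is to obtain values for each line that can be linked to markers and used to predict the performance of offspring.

Most people would first reach for a non-destructive compression tester. But suppose its reading arises as

C = aS + bF + U,

where S is skin strength, F is flesh firmness, a and b are positive weights, and U gathers size, turgor and noise. An allele shifts C by aΔS + bΔF. Opposing tissue effects tend to cancel, and U obscures what remains. C can therefore correlate with both tissues yet map poorly. This mechanism is unproven, but separate hand scores can retain much more genetic signal.

So measure S and F individually. After any compression readings, have jointly trained assessors rub the skin and squeeze the flesh of freshly picked berries, rating each from 1 to 9.

Ratings also reflect the day and the person, so fit each as genotype (fixed) + date (random) + assessor (random) + error.

Averaging r replicates reduces residual variance Ve to Ve/r, giving H² = Vg/(Vg + Ve/r) for genotypic variance Vg. Because evidence is limited, compare methods locally on H² and genomic predictive ability over about 100 random 80:20 splits. Both ratings stay primary unless compression equals them.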